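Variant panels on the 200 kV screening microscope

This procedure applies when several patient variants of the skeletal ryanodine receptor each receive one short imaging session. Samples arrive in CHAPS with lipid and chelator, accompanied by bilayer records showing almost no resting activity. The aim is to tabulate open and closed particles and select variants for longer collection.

1. Rank variants and wild type in bilayers with 2 mM ATP at 40 nM free calcium, because resting records hide sensitization.
2. Flag strong responders as possibly mostly open on grids. CHAPS with lipid can activate them even when wild type stays closed.
3. Include wild type with identical detergent, buffer, support and processing, since fractions reflect the preparation and cannot be read as physiological open probabilities.
4. Check that grid and bilayer rankings agree, without expecting equal values. The effect rests on limited evidence and may spare some variants.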